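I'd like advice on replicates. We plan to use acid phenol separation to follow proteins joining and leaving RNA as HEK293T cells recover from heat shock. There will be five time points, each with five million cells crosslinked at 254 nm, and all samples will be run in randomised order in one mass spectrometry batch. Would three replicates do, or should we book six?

Batch effects are what most people fear in a time course, but your single randomised run addresses them.

Before counting replicates, consider that you are feeding small samples through a low-recovery step. Measurements near a detection limit flicker between present and absent, and repeating them does little for anything that stays beneath it.

UV gives little protein in this separation, probably because it secures only a minority of the bound molecules. Even six replicates could leave profiles full of holes, which you might read as proteins leaving RNA.

Change the crosslinker first. Formaldehyde at 0.1% for 10 minutes, quenched with 125 mM glycine for 5 minutes, recovers much more protein while remaining RNase-dependent and excluding histone H3 and actin. Verify that in heat-shocked cells against UV, uncrosslinked and no-RNase controls. Then run one time point in triplicate, and set your replicate number from its variance and missing values. Use formaldehyde for the whole course, and book UV samples only to confirm direct binding for the most interesting changes.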